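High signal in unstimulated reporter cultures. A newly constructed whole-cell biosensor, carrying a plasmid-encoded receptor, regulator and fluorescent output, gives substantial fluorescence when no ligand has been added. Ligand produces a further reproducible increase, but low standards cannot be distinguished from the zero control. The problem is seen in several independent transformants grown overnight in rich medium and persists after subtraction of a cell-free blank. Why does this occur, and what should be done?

The likeliest cause is excess receptor or regulator from the multicopy plasmid, causing signalling without ligand. Compare fluorescence per OD in washed, exponential cultures of the full sensor, a reporter-only strain and an empty-vector host.

1. If only the full sensor is bright, reduce expression with weaker promoters, a low-copy vector or chromosomal integration.
2. If the reporter-only strain is also bright, transcription is leaky. Add an upstream terminator or tighten the output promoter.
3. If all three are similar, suspect cellular autofluorescence, which cell-free blanks miss. Use defined medium or a red or luminescent reporter.
4. If the background disappears, overnight accumulation was responsible. Dilute 1:100, regrow and read two to four hours after induction.

Judge improvements by whether low standards exceed the zero control by three standard deviations.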